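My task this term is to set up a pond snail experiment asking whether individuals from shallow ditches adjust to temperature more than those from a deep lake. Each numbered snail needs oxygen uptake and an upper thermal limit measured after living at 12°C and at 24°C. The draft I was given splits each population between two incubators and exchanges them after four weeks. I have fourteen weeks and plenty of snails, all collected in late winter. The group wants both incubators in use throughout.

The draft assumes that snails lose a warm history as quickly as a cold one. I should not count on that. Warm acclimation and heat testing can leave thermal limits elevated and metabolism reduced after a month of cold, while warm readings seem indifferent to earlier cold. Snails starting warm would then show too little change in tolerance and too much in metabolism. Averaging both directions would remove only half the error.

Starting everyone cold would be simplest. Since we are keeping both directions, my spare weeks belong after the move down to 12°C. I am extrapolating from killifish, and the fix is untested, so I will build in checks.

1. I will balance both populations across starting temperatures and take first measurements at week four, always recording oxygen uptake before the thermal limit.
2. Snails moving to 24°C get four more weeks. Those moving to 12°C get six to eight.
3. Spare snails with the same warm stay and heat test will be sampled after four, six and eight cold weeks, using fresh individuals each time. If values are still moving, I will wait longer.
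4. Some extra warm starters will skip the warm heat test, helping me distinguish hardening from slow acclimation. Others will stay at one temperature to reveal ageing or retesting effects.
5. I will fit `trait ~ temperature * order + temperature * population + log(mass) + (1 | snail)`, logging oxygen uptake and allowing unequal variances if needed. These snails are hermaphrodites, so sex drops out. Period would duplicate the temperature-by-order term.
6. I will contrast orders at each temperature, with confidence intervals. If a gap appears only at 12°C, mean responses will come from week four.
7. Individual scores will be warm minus cold for the limit and log2(warm/cold) for mass-corrected uptake.

I will compare ditch and lake snails within each order, and claim a difference only if it holds in both.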